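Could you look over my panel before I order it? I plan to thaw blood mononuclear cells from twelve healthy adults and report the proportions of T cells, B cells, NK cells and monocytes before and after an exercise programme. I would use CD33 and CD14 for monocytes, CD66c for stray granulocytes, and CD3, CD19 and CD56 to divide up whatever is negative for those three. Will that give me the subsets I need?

Gate by lineage just as you propose, because these markers separate the mature subsets of adult blood. Start with live singlets, remove granulocytes by CD66c and side scatter, count the monocytes, and then divide the remaining lymphocytes.

Excluding on CD66c or CD33 causes trouble when the goal is to recover CD34+ cells from second-trimester human fetal liver. Many of those cells carry both markers, so the exclusion discards much of the population, possibly including stem cells. Your donors are adults and your targets are mature cells, so order the panel as written.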